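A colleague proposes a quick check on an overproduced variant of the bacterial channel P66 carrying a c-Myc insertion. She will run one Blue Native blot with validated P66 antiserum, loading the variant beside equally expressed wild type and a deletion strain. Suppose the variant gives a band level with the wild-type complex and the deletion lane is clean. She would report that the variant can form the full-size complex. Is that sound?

A native blot shows only the forms that its antibody detects. With overproduced, c-Myc-tagged P66, antiserum misses one mutant's complex that anti-tag antibody reveals, so a claim resting on an absent band needs a second probe. Her claim would rest on a visible band of the right size, with the clean deletion lane establishing specificity. Her antiserum would already have detected the complex, and no anti-tag result could undo that. She should run the single blot and, given that result, report that the variant forms full-size complex.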